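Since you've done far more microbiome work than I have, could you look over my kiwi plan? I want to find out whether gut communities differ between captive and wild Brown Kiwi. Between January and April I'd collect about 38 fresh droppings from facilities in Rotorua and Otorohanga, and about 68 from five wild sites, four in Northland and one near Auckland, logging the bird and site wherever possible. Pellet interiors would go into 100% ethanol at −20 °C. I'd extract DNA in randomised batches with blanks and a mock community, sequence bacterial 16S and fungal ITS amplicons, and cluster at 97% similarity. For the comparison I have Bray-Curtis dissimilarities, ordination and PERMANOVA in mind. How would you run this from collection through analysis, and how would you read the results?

Once a dropping lands, its microbes cool and meet oxygen. Anaerobes stop growing but keep their DNA, while aerotolerant bacteria and soil fungi gradually gain ground. Days of exposure could manufacture a difference, but a few cool hours should change the interior little, and ethanol then halts growth. Collect overnight droppings early in both settings, using sterile tools and several volumes of ethanol, and keep them cold in transit.

The other concern is that your captive birds live farther south, at only two facilities. Local soil and food could contribute appreciably, especially to fungi that are merely passing through. Prepared diets and husbandry probably matter more for bacteria, and your five wild sites provide a yardstick for local variation, but you cannot fully separate captivity from region.

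I would go ahead. Remove the ethanol, bead-beat, and use your blanks and mock to check contamination and recovery. Analyse 16S and ITS separately at comparable read depths, keeping one sample or an averaged profile per known bird. Plot Bray-Curtis ordinations by site, report PERMANOVA effect sizes, and check dispersion. Test captivity by permuting whole sites, remembering that two facilities among seven sites allow only 21 allocations, so the smallest p-value is about 0.05.

If both facilities depart from all the wild sites in the same direction, conclude that faecal communities differ between these captive and wild kiwi. One outlying facility suggests local husbandry, while unequal dispersion means variability differs and may contribute to the PERMANOVA result. Describe any consistent shift as associated with captivity.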